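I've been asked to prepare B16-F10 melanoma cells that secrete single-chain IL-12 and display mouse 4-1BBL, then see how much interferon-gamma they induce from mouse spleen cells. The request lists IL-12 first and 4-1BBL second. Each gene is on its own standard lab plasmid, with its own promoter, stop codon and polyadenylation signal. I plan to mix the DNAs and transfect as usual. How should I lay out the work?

This pair makes me think about gene order. In cultured B16-F10 cells, mouse 4-1BBL loses nearly all its surface staining when it follows IL-12 and a T2A peptide in a single reading frame, while IL-12 goes on being secreted. A construct like that needs the ligand moved to the front.

My genes are on different plasmids, though. The ligand is translated from its own message, with no cytokine or T2A junction ahead of it. Whatever explains the failure of the linked design, that arrangement is absent here, and the order on the request is just the order of a list. The ordinary co-transfection is right.

1. I'll seed 10,000 cells per well the day before transfection, with replicate wells for each condition.

2. I'll set up four conditions: empty vector, IL-12 alone, 4-1BBL alone and both together. The single-gene wells will show what each protein contributes.

3. I'll hold total DNA at 600 ng per well. The combination gets 300 ng of each plasmid, and each single-gene condition gets 300 ng of its plasmid plus 300 ng of empty vector.

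4. I'll mix the DNAs before adding the transfection reagent, so that cells tend to take up both, and follow our normal transfection protocol.

5. After our usual expression period, I'll add the same number of spleen cells to every well. I'll include spleen cells alone to give the background.

6. I'll collect all supernatants at the same time and measure interferon-gamma by ELISA, diluting samples to fall within the standard curve.

7. I'll repeat with independent transfections and spleen preparations, then compare the combination with each single gene.

Nothing needs recloning. I'll use the two plasmids as they are and seed the plate.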